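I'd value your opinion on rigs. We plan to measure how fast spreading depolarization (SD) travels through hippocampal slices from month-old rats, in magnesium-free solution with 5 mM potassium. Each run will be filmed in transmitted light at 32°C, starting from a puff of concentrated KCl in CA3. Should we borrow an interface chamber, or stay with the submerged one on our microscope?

Bleaching is the usual concern with long movies, but transmitted light involves no dye to bleach.

What caught my eye was rat tissue under submersion. A solution that reliably sets off an event in one preparation may fail in another. This one produces spontaneous SD in around 80% of mouse slices superfused on both faces, and 20% superfused on one, whereas submerged rat slices mostly produce seizure-like events instead. Someone waiting for waves on your rig could finish with none to measure.

That trap requires the tissue to start the wave by itself, however, and yours won't have to. Your KCl puff supplies the start, and focal potassium evokes SD in submerged rat slices, so the spontaneous rates don't apply.

Stay with the submerged chamber, deliver the puff, and measure the advance of the front as you intended.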